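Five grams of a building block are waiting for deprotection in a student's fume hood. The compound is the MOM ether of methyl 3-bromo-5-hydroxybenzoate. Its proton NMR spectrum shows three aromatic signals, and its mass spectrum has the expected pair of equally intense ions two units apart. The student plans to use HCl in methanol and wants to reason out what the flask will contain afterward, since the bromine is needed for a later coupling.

The contents of the flask follow from where the acid can usefully place a proton.

1. Protonation of an acetal oxygen allows the MOM group to leave and be captured by methanol. This releases the phenol and does not involve the carbon–bromine bond.

2. Losing bromine would require a second kind of protonation, at the ring carbon that bears it. Halide could then remove the bromine through the proposed equilibrium ArBr + HX ⇌ ArH + BrX.

3. If X is chlorine, that equilibrium supplies both debrominated arene and a chlorinating agent, so aryl chloride can form. If X is bromine, the reverse reaction restores the aryl bromide. This is why susceptible compounds are deprotected with HBr made from acetyl bromide in methanol.

4. Ring protonation under these mild conditions needs strong donors placed to stabilize the positive charge. A hydroxyl para to bromine together with an amino group ortho to it is the characteristic arrangement.

5. In this compound, the only strong donor is the oxygen meta to bromine, where it cannot stabilize that cation by resonance. There is no amino group, and the ester withdraws electron density. The process in step 2 therefore has no reasonable starting point, and the student's HCl plan is appropriate.

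The student should dissolve the compound in methanol, add a few equivalents of methanolic HCl, and stir at room temperature until TLC shows complete conversion. Methanol also suits the methyl ester, since exchange with the solvent returns the same ester. Evaporation gives the neutral phenol, as there is no basic nitrogen to form a salt.

Routine characterization completes the job. The MOM methylene and methoxy signals should disappear, while the three aromatic signals, the ester singlet, and the 1:1 bromine isotope pair should remain. The material can then go on to the coupling.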